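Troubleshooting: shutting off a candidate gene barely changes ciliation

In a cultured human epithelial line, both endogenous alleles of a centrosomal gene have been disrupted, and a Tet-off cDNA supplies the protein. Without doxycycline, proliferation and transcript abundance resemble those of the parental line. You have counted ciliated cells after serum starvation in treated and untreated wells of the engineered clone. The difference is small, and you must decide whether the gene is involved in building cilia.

Calling the gene dispensable would confuse a small response to doxycycline with a small role in ciliation. The clone depends on an artificial promoter and may make too few cilia even with that promoter on. Normal proliferation and transcript abundance do not test this. The most important missing measurement is ciliation in the parental line.

1. Prepare a rescued line by integrating the gene under its native regulatory sequences into the clone. Human control elements can be distant, so a large genomic fragment may be needed.

2. Starve and score parental, conditional and rescued cells together, at matched density, with and without doxycycline. Use independent cultures. If the gene is essential, choose a dose that reduces its transcript while largely preserving growth.

3. Record the ciliated fraction as W for parental cells, U for the untreated clone and R for the treated clone. If the drug affects parental cells, divide R by their treated-to-untreated ratio.

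4. Calculate U/W for the starting deficit, R/U for repression and their product, R/W, for the overall effect. Without W, you can describe only the clone's response to repression.

5. Judge U/W first. A confidence interval confined to unimportant departures from 1 validates the original comparison for ciliation. A low U that recovers in the rescued line implicates the gene, however little doxycycline adds. A low U that does not recover suggests an unrelated mutation, an effect of the construct or a rescue copy that does not work.

6. Confirm the outcome in an independently derived clone. Include a heterozygous knockout if you need to distinguish gene dosage from regulation.

Residual expression means that the overall effect can still be milder than a complete knockout. Evidence from fungi that this error can be large is limited and does not tell you its frequency in human lines. Step 2 tests your own clone.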